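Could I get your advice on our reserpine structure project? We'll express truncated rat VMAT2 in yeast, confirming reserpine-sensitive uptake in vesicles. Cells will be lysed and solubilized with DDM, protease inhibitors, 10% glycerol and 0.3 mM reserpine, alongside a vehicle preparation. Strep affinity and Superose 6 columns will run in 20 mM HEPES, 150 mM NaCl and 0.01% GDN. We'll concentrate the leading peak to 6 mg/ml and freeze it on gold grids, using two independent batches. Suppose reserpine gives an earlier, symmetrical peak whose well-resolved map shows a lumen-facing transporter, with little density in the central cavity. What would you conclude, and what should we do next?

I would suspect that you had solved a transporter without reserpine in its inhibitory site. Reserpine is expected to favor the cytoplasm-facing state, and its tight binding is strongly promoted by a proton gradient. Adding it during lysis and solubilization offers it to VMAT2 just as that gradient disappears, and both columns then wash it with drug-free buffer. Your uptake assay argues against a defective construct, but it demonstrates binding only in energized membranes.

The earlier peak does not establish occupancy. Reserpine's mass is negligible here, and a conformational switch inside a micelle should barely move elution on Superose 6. The particle has probably gained something, which could be a yeast partner as easily as another VMAT2. Search mass spectrometry data from that peak against the host proteome before naming it.

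As for filling the site, is the gradient essential, or does it only make binding faster? If it only affects speed, a long incubation with concentrated drug after the columns might suffice. Principles alone leave that open, and the answer so far rests on a small amount of experimental data: detergent-purified VMAT2 can take up reserpine with no gradient, even when drug supplied during extraction leaves the final site empty. Success has been mixed across labs, so you need to confirm occupancy in your own material.

Treat the present map as probably empty. Prepare the leading peak as before, add about 100 µM reserpine in excess over transporter, and leave it for two hours on ice. Then concentrate and freeze it beside an undosed aliquot, looking for both ligand density and a change to the cytoplasm-open state.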